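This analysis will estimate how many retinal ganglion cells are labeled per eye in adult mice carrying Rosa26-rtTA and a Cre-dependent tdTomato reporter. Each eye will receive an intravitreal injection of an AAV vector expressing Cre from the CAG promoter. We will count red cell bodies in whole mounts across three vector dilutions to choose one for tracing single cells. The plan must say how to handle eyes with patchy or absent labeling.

Poorly labeled eyes will prompt the ordinary checks of injection placement, reflux, vector dose and reporter genotype. Embryonic drug history would matter if recombination relied on Rosa26 rtTA driving a Tet-responsive CreER there, because starting doxycycline after about E5 then labels few or no ganglion cells. Here the CAG promoter supplies Cre directly, and the rtTA allele plays no part. No doxycycline schedule is needed. We will report counts for all eyes, flag documented injection failures, and select the dilution that most consistently gives separated cells.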